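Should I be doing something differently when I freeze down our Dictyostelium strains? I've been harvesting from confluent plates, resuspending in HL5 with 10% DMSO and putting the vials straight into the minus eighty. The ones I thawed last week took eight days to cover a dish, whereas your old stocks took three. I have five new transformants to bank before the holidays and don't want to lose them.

Yes, I'd change both the cooling and the harvest. The likeliest problem is that vials placed straight at minus eighty cool too quickly, and confluent cells may also recover less well. Eight days suggests that few cells survived, although fewer cells per vial would contribute.

For the five transformants, I'd do the following:

1. Harvest healthy, subconfluent plates fed the day before, or shaking cultures at 2 to 4 million cells per ml.
2. Count the cells, spin at 500 g for three to five minutes, and resuspend at about 10 million per ml in cold HL5 with 10% DMSO. Horse serum with 10% DMSO is a good alternative for fragile strains.
3. Dispense 1 ml aliquots and start freezing promptly, because DMSO is toxic to warm cells. Make at least five vials per strain, split over two days.
4. Put them at minus eighty overnight in an isopropanol freezing container, which cools at about 1 °C per minute. A closed, thick polystyrene box is a workable substitute.
5. Move most vials to liquid nitrogen if you have it, since viability can decline at minus eighty. Otherwise, split them between two freezers.

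Thawing matters too. Warm each vial just until the ice disappears, dilute into 10 ml of HL5, and change the medium once the cells attach, after 30 to 60 minutes. Wait 24 hours before adding selection.

Start this week so that you can test-thaw one vial per strain, and keep the cultures going until they pass. Plenty of attached cells after an hour and a covered dish in three or four days means the stock is good. If recovery is still slow, thaw an old stock alongside, as both struggling points to your medium or thawing.

For holiday insurance, develop any strains that fruit on non-nutrient agar and freeze their spores, which are much hardier. A poor vial can also often be rescued on a Klebsiella lawn and then reselected.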